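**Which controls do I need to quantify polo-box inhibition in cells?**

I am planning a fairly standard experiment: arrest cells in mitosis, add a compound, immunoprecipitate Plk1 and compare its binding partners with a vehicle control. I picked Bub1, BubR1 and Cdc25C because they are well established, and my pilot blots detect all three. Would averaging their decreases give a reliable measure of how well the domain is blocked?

**Best answer:** Your partners share a priming kinase: Cdk1 creates the docking sites on Bub1, BubR1 and probably Cdc25C. Averaging them preserves any shared bias. Plk1 inhibition can remove a third to more than half of their recovery without displacing them, probably because Cdk1 activity depends partly on Plk1. Adding nocodazole and okadaic acid does not reliably prevent this.

I would build the experiment around PBIP1/CENP-U, whose site Plk1 phosphorylates, and a drug-resistant bait.

1. Find gel conditions and an antibody that show phosphorylated PBIP1 as a distinct, slower species. That is the form to quantify on the beads.
2. After background subtraction, divide it by the recovered Plk1 bait. Divide the treated ratio by the vehicle ratio to obtain F, and report 1 − F as apparent inhibition.
3. Track the phosphorylated and underphosphorylated input pools individually, since their sum says little about priming. Back off on time or dose if the phosphorylated pool drops.
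4. Make a bait with a substitution where your compound touches the domain. For the allosteric pocket bounded by W410 and F559, use F559D. A different site needs a different change. Establish in vitro that it binds phosphopeptide with or without compound, because a binding-dead construct is useless here.
5. Run both baits in parallel. You want F to decrease only with wild type. A fully resistant bait cannot be directly blocked, so its losses expose indirect or off-target effects.

You may also quote 1 − F(wild type)/F(resistant) as a direct estimate, but this is unvalidated and presumes the same multiplicative indirect effect in each line. Step 3 stays essential because resistant Plk1 can go on priming PBIP1 when wild type cannot. None of this addresses partners that bind without phosphorylation, such as β-catenin.

The supporting evidence is thin, and not every lab sees the same behavior. Blot your original trio on the resistant bait to find out whether yours does.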